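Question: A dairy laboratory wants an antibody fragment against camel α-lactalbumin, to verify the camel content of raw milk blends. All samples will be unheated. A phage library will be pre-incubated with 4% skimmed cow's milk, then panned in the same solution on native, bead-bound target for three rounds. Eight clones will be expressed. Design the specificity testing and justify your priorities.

Model answer: Heat damage to the epitope, a common difficulty in food assays, does not arise with raw samples. The important feature is that the blocking mixture contains a member of the target's own family. One might expect it to soak up every cross-reactive clone, but such subtraction can be incomplete, conceivably because other components cover the shared surface.

Here that family member is bovine α-lactalbumin. Binders to its much more distant relative, lysozyme, can emerge from milk panning with equal affinity for the two. The same failure is plausible, though unconfirmed, for a camel target, and could let cow's milk pass as camel.

Depletion should thus be regarded as unverified, with purified bovine α-lactalbumin as the priority control. Monitor each round by phage ELISA on target and blocker alone, where high blocker signal would strengthen the suspicion. Titrate every clone against the camel and bovine proteins in the same calcium state, orientation and fitting model. Begin with twofold dilutions spanning about 0.08 to 10 µM, going lower for tight binders. Add serum albumin at the highest concentration to detect stickiness, remembering that a negative there says nothing about the homologue. Report Kd(bovine)/Kd(camel) for all eight, and advance only those with ratios well above one.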